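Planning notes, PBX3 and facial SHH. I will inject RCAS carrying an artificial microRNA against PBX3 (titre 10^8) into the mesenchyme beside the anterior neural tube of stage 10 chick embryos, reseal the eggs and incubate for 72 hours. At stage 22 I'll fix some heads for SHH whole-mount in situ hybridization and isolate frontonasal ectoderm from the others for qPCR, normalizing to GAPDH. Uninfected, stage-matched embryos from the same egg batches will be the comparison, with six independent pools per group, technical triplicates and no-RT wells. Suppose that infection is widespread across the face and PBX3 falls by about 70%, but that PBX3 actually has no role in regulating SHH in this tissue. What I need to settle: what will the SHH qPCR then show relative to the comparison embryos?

Only the treated embryos experience injection, so handling is the first possible source of a difference. Windowing, drying and needle injury can delay development or distort the face, changing how much of the narrow SHH domain is dissected. However, the injection is into mesenchyme three days earlier, and stage matching removes most of the delay. An appreciable shift would require altered facial growth, which should generally be apparent in the whole mounts.

The virus also replicates and produces viral proteins, but RCAS is largely non-cytopathic and ordinarily permits normal chick patterning. A twofold artefact through GAPDH would require that transcript to double or halve, which is unlikely.

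The hairpin could repress unintended transcripts or compete for microRNA processing. This is the least predictable risk, but it would have to affect SHH regulation or ectodermal growth substantially, and nothing given suggests that it does.

The likeliest result is therefore SHH at about the comparison level, with a fold change near one and ΔΔCt near zero, despite the 70% fall in PBX3. If a shift did appear, uninfected embryos alone could not attribute it to PBX3; that claim would need a non-targeting RCAS microRNA and a second PBX3 hairpin.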